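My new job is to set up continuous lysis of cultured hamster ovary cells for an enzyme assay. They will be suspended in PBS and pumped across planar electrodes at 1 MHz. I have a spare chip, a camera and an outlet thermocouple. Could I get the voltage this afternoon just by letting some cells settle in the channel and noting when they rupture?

I need a voltage that works on moving cells, and settled ones may not tell me that. In a nonuniform field, the two can receive different exposures. Red blood cells in saline on this kind of chip can rest on electrode centres and survive while flowing ones lyse. That is thinly documented even for blood, so for my cells it is only a risk. I cannot borrow blood voltages either.

I will start at the assay's flow rate, with 10 unpowered seconds to see whole cells leaving. Next I will apply voltage for up to about 20 seconds and film whether they vanish downstream while still arriving upstream. Then I will switch off, look for their return, and cool the chip. I will cover several voltages and speeds, expecting faster flow to need more voltage, and keep the temperature safe for my enzyme.

Cells might simply stick, so I will count the effluent, including a power-off flush. If I want the shortcut later, I can compare stopped and flowing lysis on fresh samples at matched voltage, time and starting temperature. Today's setting will come from the flowing runs.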